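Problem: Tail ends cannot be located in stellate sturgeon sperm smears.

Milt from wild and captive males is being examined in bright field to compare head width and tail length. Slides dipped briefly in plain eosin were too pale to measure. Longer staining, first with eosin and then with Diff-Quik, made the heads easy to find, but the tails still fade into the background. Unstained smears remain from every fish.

Such images arise when dye colors the head well before the thin tail shows. In Russian sturgeon, longer exposure to either stain also swells heads, with Diff-Quik doing so despite fixation, so your widths may be inflated.

Stop adjusting times and try Spermac. Use its fixative for 5 minutes, dry for 15 minutes at 37 °C, and apply A, B and C for 1 minute each, following each with tap water. This advice rests on limited Russian sturgeon evidence. Before measuring, check that tails show fully and that heads match unstained stellate cells or their electron microscopy dimensions.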